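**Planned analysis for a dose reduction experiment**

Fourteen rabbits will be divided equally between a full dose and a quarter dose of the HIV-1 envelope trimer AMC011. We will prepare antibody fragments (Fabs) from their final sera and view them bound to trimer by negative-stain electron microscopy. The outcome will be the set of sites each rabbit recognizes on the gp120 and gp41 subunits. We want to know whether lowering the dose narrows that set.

Each rabbit will be mapped separately on both AMC011 and the related trimer AMC009. In AMC011-immunized rabbits, the vaccine trimer misses gp41 responses that AMC009 reveals in a sizable minority, which could distort our dose comparison. AMC011 stays because AMC009 misses gp120 responses and some on gp41.

For each complex, we will incubate 15 µg trimer with 1 mg Fab overnight, purify by size-exclusion chromatography, and image. Sites found on either trimer will form the animal's minimum repertoire, with the rest scored "not detected." We will compare doses on each probe and on the combined maps.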